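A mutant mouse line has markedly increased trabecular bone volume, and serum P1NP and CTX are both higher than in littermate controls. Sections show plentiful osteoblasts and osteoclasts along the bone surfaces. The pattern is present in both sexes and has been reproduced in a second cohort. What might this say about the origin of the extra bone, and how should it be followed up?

This suggests high turnover with formation outpacing resorption. However, CTX can rise with osteoclast number and bone surface even when each cell resorbs poorly, so even a severe resorption defect remains possible.

1. Measure formation per bone surface with calcein and alizarin labels, given about seven and two days before collection in young adults. An increase supports an osteoblast drive.
2. Stain with safranin O. Cartilage cores persisting well below the growth plate suggest failed resorption, while woven bone and marrow fibrosis suggest excessive PTH-like signalling.
3. Measure calcium, phosphate, PTH and TRAP5b. Low fasting CTX relative to TRAP5b suggests inefficient osteoclasts, but a normal ratio doesn't clear them, since some defects may also reduce TRAP secretion.
4. Whatever the serum shows, compare osteoblast mineralisation in culture and resorption per osteoclast on bone slices. If bone fills the marrow cavity, use spleen precursors for both genotypes.

Then confirm the responsible lineage by conditional deletion, or use reciprocal marrow transplants if no floxed allele exists.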